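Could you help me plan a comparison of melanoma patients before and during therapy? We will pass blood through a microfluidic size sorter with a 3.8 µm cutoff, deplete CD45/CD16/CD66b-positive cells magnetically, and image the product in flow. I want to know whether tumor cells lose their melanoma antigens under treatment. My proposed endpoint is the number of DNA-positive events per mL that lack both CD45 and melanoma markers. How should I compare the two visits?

Take bare nuclei out of that endpoint before comparing visits, by scoring them as their own concanavalin A-positive, lineage-negative class. In melanoma and healthy blood enriched this way, they are the largest part of the nucleated background, at roughly half. A DNA dye stains them as it stains whole cells, so your gate would count them as tumor cells that have lost their antigens.

1. Concentrate each product 50-fold to about 100 µL.
2. Stain with DRAQ5, your melanoma markers, concanavalin A, and antibodies to CD45/CD16, glycophorin A and CD41. Image without further preparation.
3. Among DRAQ5-positive, melanoma-marker-negative events, count those positive only for concanavalin A as bare nuclei.
4. Assign leukocytes by CD45/CD16 alone, erythroblasts by glycophorin A alone, and megakaryocytes by continuous CD41 alone with matching morphology.

Keep handling identical between visits, because some nuclei may come from cells broken during processing. Then calculate each patient's change per mL separately for bare nuclei and for the unclassified remainder, and pursue antigen loss only among intact cells in that remainder.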